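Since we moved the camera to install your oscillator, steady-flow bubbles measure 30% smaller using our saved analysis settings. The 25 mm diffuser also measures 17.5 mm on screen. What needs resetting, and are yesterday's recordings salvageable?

Reset the spatial calibration, the millimetres per pixel in your saved settings. The diffuser reads 17.5/25, or 70% of its true size, which matches the 30% drop in bubble diameter. Moving the camera changed the magnification, and your steady-flow bubbles are essentially unchanged. Yesterday's recordings should be fine as long as they are in focus.

Lock the camera position, zoom and focus, then image a ruler in the filled tank, in the plane of the bubble plume. Set the scale over a long span, and check it horizontally and vertically to catch any tilt or distortion from a curved wall. Save it as a new, dated profile and confirm that the diffuser reads 25 mm. Also redo the crop region and background image, check the threshold against a few bubble outlines, and revisit any size filters set in pixels. To keep the same physical cutoffs, multiply pixel length limits by 0.70 and pixel area limits by 0.49.

Anything recorded before the move keeps the old calibration. For recordings made afterwards, multiply diameters and velocities by 1.43, areas by 2.04 and volumes by 2.92. Timings and frequencies are unaffected. It's better to rerun the raw videos with the new settings, because the old minimum size filter may have discarded small bubbles that rescaling won't restore. If you aren't sure when a clip was taken, or the camera moved more than once, calibrate that clip from the diffuser's width. Where the diffuser is out of frame, another known dimension at the same distance will do. Repeat only runs with no recoverable scale, or where the bubbles are blurred or under about ten pixels across.

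Apply the same correction to the oscillator runs before comparing them, or the oscillator will get credit for a 30% reduction it didn't produce. A ruler frame and a steady-flow control at the start of each session will catch this next time.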